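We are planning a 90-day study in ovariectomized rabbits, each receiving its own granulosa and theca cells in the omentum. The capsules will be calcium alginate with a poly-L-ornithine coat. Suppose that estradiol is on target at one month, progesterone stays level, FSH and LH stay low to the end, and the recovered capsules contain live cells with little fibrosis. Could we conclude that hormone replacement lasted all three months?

All your late evidence about estradiol would be indirect, and gathered after the carrier had spent months in tissue. Carriers needn't stay as they were made, and a change could depress one product while leaving other products and cell survival alone. Several reassuring checks can therefore share a blind spot.

Rat implants of this design can lose estradiol output from about day 40-60 while passing every check you list. Even FSH can stay down, perhaps helped by inhibin. If rabbits behave similarly, you would report full replacement during a partial failure. That is a suspicion, since even rat results vary between labs, for unknown reasons.

You could claim cell survival and, if its level stays above that in empty-capsule animals, lasting output of progesterone. To claim lasting estradiol, assay it weekly through day 90 against intact and empty-capsule animals. If it sinks while progesterone is flat, suspect the gel, possibly through calcification, ahead of luteinization. Stain early and late explants with von Kossa, and consider a matched strontium-gelled group, a remedy with modest support in rats. Deposits and decline confined to calcium would implicate the gel.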